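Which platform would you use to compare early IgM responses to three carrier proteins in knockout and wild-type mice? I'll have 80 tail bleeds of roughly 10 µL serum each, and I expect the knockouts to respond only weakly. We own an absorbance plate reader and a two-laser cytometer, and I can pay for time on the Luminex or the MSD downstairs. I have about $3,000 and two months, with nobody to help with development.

I'd use ELISA on your own plate reader. Weak IgM responses are usually limited by background from natural IgM, which a more sensitive instrument won't remove, and three antigens hardly justify developing a multiplex alone. You also have enough serum, since 8 µL diluted 1:50 gives 400 µL, or sixteen wells on half-area plates. Expect to spend roughly $1,000 to $1,500.

1. Coat high-binding half-area plates overnight at 4°C with 25 µL of each carrier at 2 to 5 µg/mL in PBS. Block with 1% BSA, or casein if BSA is one of your carriers.
2. Spend the first two weeks on a pilot with spare immune and naive sera from both genotypes. Titrate serum from 1:50 and a µ-chain-specific anti-mouse IgM HRP conjugate from 1:2,000 to 1:10,000, choosing the conditions that best separate immune knockouts from naive ones.
3. Run samples in duplicate at two dilutions, probably 1:50 and 1:200, against each carrier and a blocked, uncoated well. Incubate serum for two hours and conjugate for one, washing with PBS containing 0.05% Tween 20 after each. Develop with TMB for a fixed 10 to 15 minutes, stop and read at 450 nm.
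4. Put a dilution series of pooled wild-type immune serum on every plate and report relative units. Mix genotypes across plates, keeping each mouse's bleeds together.

Include preimmune bleeds if you can, because knockouts may differ in baseline IgM, which could look like a difference in response. Aliquot the sera once, as IgM tolerates repeated thawing poorly.

If the pilot shows low background but knockout signals barely above the blank, try biotinylated anti-IgM with streptavidin-HRP. If that isn't enough, move to the MSD, where the same format transfers to standard plates with a SULFO-TAG detector, but get a quote first. Luminex becomes the better choice if you add many more antigens or end up with only 1 to 2 µL per bleed.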